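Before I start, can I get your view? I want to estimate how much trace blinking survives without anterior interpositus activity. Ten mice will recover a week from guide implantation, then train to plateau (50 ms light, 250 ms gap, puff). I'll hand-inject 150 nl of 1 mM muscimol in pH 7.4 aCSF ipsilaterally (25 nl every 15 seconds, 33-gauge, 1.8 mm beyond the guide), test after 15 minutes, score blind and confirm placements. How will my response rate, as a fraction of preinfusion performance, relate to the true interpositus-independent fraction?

Your readout is eyelid movement, so the question is what besides interpositus silencing could remove or supply it. Cannula insertion and fluid pressure could suppress blinks, but 150 nl of neutral aCSF over about 90 seconds is a modest infusion. Any disturbance is also concentrated in the nucleus you intend to silence and the cortex above it. To lower your estimate, it would have to disable a pathway that works without the interpositus, which is unlikely here. An aCSF session would show the size of any handling effect.

Incomplete coverage could leave responses that look independent. However, the injected volume alone equals a sphere roughly 0.65 mm across, and 15 minutes of diffusion from 1 mM should cover a well-targeted mouse anterior interpositus. Some will reach neighbouring cerebellar nuclei, but the facial motor nucleus is much farther away, and preserved puff reflexes would confirm that the lid can still move.

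If no independent response existed, you would still score occasional spontaneous closures. At a rough rate of one every ten seconds or less, a 200 ms scoring window would catch them on up to about 2% of trials. That matters only for a very small residual, and you can measure it in an equal window before the light.

With confirmed placements, your ratio should approximate the true interpositus-independent fraction. I expect it to be near zero, and would treat a few percent as indistinguishable from background.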